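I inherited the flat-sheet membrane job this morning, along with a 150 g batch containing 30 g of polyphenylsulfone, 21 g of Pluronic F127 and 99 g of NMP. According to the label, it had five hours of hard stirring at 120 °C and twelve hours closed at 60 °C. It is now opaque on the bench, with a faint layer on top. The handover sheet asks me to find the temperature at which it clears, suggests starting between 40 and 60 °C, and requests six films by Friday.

I should check the composition before setting up any baths. It works out to 20 wt.% polyphenylsulfone and 14 wt.% F127. At that polymer level, only about 10 wt.% F127 is miscible at 25 °C, so I am well over the limit.

Which way should the temperature go? My instinct says up, but this blend demixes when heated, and extra F127 pushes the boundary down. Mine will be two-phase from 20 °C to roughly the solvent's boiling point. The suggested range is at least 20–40 degrees too warm, and creeping down from there to ambient would never cross the boundary. I have no reason yet to blame wet solvent.

What I need is to take it cold, then bring it back only as far as room temperature. It should stay homogeneous long enough to cast because demixing is slow to restart.

The dissolution and degassing are done, which matters because I cannot safely repeat either afterwards. Today I will fold the top layer back in gently, fill four small vials, and put them with the sealed flask at about −16 °C. If the batch sets to a gel, I will keep it. I know of no established hold time, so the flask gets overnight, and the vials can come out at different times to guide future batches.

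Tomorrow it gets a few hours at 20–25 °C, with the stopper in to exclude condensation. I want transparency, smooth flow, no layers and no lumps. Remaining haze means a longer chill before I consider reformulating.

Once it passes, I will cast all six films straight away using unheated plates and an unheated blade. I will also log the turbidity of one vial, since I cannot assume the metastable solution will keep until Friday.

The flask needs a new label: "Do not warm, even if thick or bubbly."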